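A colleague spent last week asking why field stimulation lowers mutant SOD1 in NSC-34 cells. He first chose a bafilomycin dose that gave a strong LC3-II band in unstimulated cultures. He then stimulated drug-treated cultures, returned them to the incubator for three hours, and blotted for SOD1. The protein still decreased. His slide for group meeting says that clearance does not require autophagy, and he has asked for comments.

Repeat the experiment with LC3-II measured in stimulated dishes, lysed the moment the current stops. Stimulation may remove most signs of the block, which your pilot could not detect, and three hours of recovery could restore them. Include vehicle and continuous bafilomycin under both sham and stimulation, and normalize to a loading control. If the gap between drug and vehicle narrows under stimulation by clearly more than replicate scatter, the block is unverified and the slide's claim is unsupported. This interference is not widely established, but the repeat will show whether it affects your cells.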